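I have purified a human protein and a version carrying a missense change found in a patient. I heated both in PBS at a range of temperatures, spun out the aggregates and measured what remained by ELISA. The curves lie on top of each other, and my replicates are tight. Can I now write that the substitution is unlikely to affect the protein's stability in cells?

**Best answer:** Not yet, because you have only shown that they match in dilute buffer. Cells hold hundreds of grams of macromolecules per litre. That crowding encourages self-association and changes folding pathways, so it can expose a weakness that PBS hides completely.

Repeat the experiment with both proteins, each with and without 30% Ficoll. Add one volume of protein to three volumes of either buffer or 40% (w/v) Ficoll 70 in that buffer. Heat all four combinations together in triplicate, then chill, spin and assay. Ficoll slows pelleting and can affect ELISA, so confirm the result with cooled samples diluted to the same low Ficoll level before spinning, using matched standards.

Normalize each series to its own 4°C control and fit the midpoint, T50. Report variant minus wild type in each medium, and the Ficoll gap minus the buffer gap, with confidence intervals. If that last number is clearly negative, Ficoll selectively disadvantages your variant. There is little evidence on how often this happens, so you need to test your own pair.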